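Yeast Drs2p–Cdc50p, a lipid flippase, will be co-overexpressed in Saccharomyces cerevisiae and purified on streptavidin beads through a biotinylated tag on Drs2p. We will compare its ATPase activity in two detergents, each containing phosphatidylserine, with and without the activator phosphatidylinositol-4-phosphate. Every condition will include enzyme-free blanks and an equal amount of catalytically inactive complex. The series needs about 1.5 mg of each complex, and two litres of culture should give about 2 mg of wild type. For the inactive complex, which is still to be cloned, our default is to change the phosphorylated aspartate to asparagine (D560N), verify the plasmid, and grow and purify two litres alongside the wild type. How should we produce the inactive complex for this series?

D560N removes the residue that accepts the phosphate, so it should abolish turnover and reveal any contaminating ATPase activity that your enzyme-free blanks would miss. The less certain assumption is that two litres will give you enough of it as an intact complex.

The 2 mg estimate belongs to the wild type, and a drop of more than 25% would leave you short. Sequencing the plasmid says nothing about expression or recovery, and point mutations in membrane proteins can easily cost that much.

There is also a specific reason for doubt here. Drs2p relies on Cdc50p for maturation and export from the endoplasmic reticulum, and the strength of their association can vary with the pump's conformation. D560N cannot reach the phosphorylated states, so it may hold its partner less well. Because your tag is on Drs2p, the beads will capture it with or without Cdc50p. You could therefore recover less complex than the protein concentration suggests, and simply growing more would not correct the subunit ratio. Poor expression could also mean more contaminating ATPase per milligram, making you subtract too much background.

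An alternative is E342Q, in the conserved DGET motif, which allows phosphorylation but blocks dephosphorylation. It should accumulate in the E2P state in cells, which I would expect to favour retention of Cdc50p. However, its yield is also unmeasured, and it may retain slight turnover, so switching blindly would be another gamble. Since you have not yet cloned anything, making both costs little compared with a failed preparation.

I would therefore clone D560N and E342Q in parallel and purify both at small scale beside the wild type before committing to a culture volume. In that pilot, compare yield, purity and the Cdc50p-to-Drs2p ratio in both detergents, and confirm that activator-stimulated ATPase activity is negligible. Then grow whichever inactive mutant gives more intact complex alongside the wild type, sizing its culture from the measured yield to deliver about 2 mg.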